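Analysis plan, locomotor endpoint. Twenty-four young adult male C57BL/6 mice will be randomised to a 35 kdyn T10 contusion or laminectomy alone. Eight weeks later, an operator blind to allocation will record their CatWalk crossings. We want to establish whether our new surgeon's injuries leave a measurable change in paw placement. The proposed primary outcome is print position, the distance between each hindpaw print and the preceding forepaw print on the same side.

Print position can miss a lasting deficit after mild contusion in A/J males, probably because their shams already place their paws abnormally. Our animals are C57BL/6 males, in which print position detects this injury at eight weeks, so that concern does not apply.

We will average at least three uninterrupted crossings per mouse, with paw labels checked and speeds recorded. We will then compare injured mice with their laminectomy controls and report the difference with its confidence interval. Print position stands as the primary outcome.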